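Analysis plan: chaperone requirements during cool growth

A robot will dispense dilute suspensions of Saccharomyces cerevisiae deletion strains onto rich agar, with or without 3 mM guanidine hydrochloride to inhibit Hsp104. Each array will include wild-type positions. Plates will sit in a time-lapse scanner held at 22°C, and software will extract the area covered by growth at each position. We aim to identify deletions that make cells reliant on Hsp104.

Dose selection. The 3 mM concentration is provisional. Although well tolerated at 30°C, it can suppress dilute wild-type inocula at 22°C, leaving no baseline for identifying sensitive mutants. This is known only qualitatively, from a few strains, so we will calibrate in the scanner itself.

Wild type and representative mutants will be dispensed on 0, 0.5, 1, 2 and 3 mM, in dilutions spanning the screening density. Wild type on the same agar batch at 30°C will check plate quality. Extended imaging will separate late growth from none. We will adopt the highest concentration that consistently supports isolated colonies, provided it cures a passaged prion reporter, scored off drug against untreated cells. Failing that, we will inactivate Hsp104 genetically.

Scoring. At a common time and temperature, we will calculate R = area with drug / area without, and report R(mutant) / R(wild type). Arrays with barely detectable wild-type growth will be repeated at a lower dose.

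Interpretation. Hits will be labelled guanidine-sensitive. We will call them Hsp104-dependent only if deleting HSP104 reproduces the defect on drug-free agar.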